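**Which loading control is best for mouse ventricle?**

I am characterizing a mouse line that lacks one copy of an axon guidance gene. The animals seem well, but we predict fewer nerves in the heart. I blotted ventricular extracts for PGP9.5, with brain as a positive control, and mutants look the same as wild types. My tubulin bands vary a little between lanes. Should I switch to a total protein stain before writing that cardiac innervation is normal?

**Accepted answer**

No loading control will let you draw that conclusion. Although it is sold as a neuronal marker, PGP9.5 (UCHL1) is also a heart muscle protein. Myocytes are behind its elevation in infarcted hearts, and they dominate the signal in uninjured ones too. Your brain lane says nothing about its source in the ventricle.

The fold change you see is R = fN + (1 − f)M, where f is the baseline fraction from nerves, and N and M are the fold changes in nerves and everything else. Suppose f is a quarter and your mutants lack half their nerves. Then R = 0.25 × 0.5 + 0.75 × 1, or about 0.88, which is easily lost in blot noise. That fraction is uncertain, and pinning it down takes denervated or cell-specific knockout tissue.

Section some hearts and stain for PGP9.5 together with troponin T and a second nerve marker. In matching regions, quantify fibers outside myocytes as a fraction of myocardial area, with one value per animal. If you only have extracts, probe tyrosine hydroxylase against total protein and call the result sympathetic marker abundance, since expression per fiber can vary.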